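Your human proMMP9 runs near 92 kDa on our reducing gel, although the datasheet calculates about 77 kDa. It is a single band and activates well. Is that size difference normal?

Yes, that is normal. The 77 kDa figure is calculated from the amino acid sequence alone, whereas human proMMP9 carries N-linked sugars and a heavily O-glycosylated linker that slow its migration. It typically runs at about 92 kDa, hence its old name, 92 kDa gelatinase.

A single band that activates well is just what you want, so go ahead and use it. After activation, expect a shift to roughly 82 kDa, sometimes with a smaller form in the mid-60s after longer APMA treatment. For molar calculations, use the calculated mass if the stated concentration refers to protein alone, as it does when measured by absorbance at 280 nm.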